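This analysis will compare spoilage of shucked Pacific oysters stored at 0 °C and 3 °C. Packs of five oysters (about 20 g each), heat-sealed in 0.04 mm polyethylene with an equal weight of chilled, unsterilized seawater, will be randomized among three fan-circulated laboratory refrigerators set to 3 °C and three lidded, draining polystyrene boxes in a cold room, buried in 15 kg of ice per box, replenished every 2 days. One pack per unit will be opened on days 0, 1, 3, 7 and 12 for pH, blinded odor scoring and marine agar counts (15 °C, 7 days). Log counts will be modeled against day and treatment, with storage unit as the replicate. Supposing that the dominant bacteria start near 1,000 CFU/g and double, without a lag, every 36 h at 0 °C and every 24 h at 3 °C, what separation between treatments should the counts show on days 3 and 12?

Let's sit with a bacterium inside an iced pack and ask whether it warms between top-ups. Melting 15 kg of ice takes about 5 MJ. An insulated box in a cold room admits roughly a few watts, melting only a kilogram or two in two days. Our cell stays near 0 °C, and its salty surroundings remain unfrozen.

In the refrigerator, the air may swing a degree or two as the compressor cycles, but our cell sits within 200 g of oyster and seawater, which smooths those swings. To lose much of our contrast, we would need a sustained offset of a degree or so across the refrigerators. That is unlikely in working laboratory units, and a logger in a dummy pack would confirm the temperature.

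Does our cell survive to be counted? Minutes of handling are trivial against a doubling time of a day, and marine agar at 15 °C gives it the salt and cool conditions it needs to form a colony within a week.

So we can count doublings. By day 3, we have two at 0 °C and three at 3 °C, giving 4,000 and 8,000 CFU/g. That twofold gap, or 0.3 log, may be hidden by pack variation. By day 12, we have eight and twelve doublings, giving about 260,000 and 4.1 million CFU/g, both below the usual plateau. We should then see a clear 16-fold separation, or 1.2 log, with the 3 °C packs higher.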